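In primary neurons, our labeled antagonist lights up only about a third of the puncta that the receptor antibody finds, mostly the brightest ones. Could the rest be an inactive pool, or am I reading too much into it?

You're probably reading too much into it. Seeing mainly the brightest puncta is what a detection limit predicts, since antibodies amplify signal while each ligand carries one dye. Antagonists also generally bind inactive receptors well.

Plot ligand against antibody intensity per punctum, subtracting background measured with excess unlabeled antagonist. One continuous trend sinking into noise suggests sensitivity, so try five to ten times Kd with shorter washes. Use the labeled antagonist's own Kd, since the dye can weaken binding considerably.

If some bright puncta remain unlabeled, they may be intracellular receptors the ligand can't reach. Test that by staining live neurons with an antibody to an extracellular epitope. Puncta that persist after knockout are antibody background. Even a confirmed extra pool would need a functional readout before you called it inactive.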